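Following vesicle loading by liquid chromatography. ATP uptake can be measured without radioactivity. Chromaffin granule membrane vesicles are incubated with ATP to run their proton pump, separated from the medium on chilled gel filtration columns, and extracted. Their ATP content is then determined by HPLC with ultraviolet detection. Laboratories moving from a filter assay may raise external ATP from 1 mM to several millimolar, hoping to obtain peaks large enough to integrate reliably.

Changing the detector leaves the transporter's behavior intact. More ATP calls for more chloride, so the 5 mM that suits 1 mM ATP may now give submaximal loading. For 4 to 8 mM ATP, 10 to 20 mM is a first guess, based only on bovine membranes.

To find the actual value, prepare incubations spanning 0 to 100 mM chloride, closely spaced below 30 mM and balanced with gluconate. Include magnesium acetate, creatine phosphate and creatine kinase. From each ATP measurement, subtract a matching concanamycin sample, which also accounts for resident ATP and carryover. Adopt the chloride level with the largest difference, and repeat the search for every new ATP concentration.

Do not simply add generous chloride. Loading collapses past the optimum even though oxonol V shows that much of the potential survives, and ammonium will not bring it back.

Keep phosphate chromatography buffers out of the incubation as well. A few millimolar phosphate or sulfate removes about half the uptake, as does far less phosphoenolpyruvate.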